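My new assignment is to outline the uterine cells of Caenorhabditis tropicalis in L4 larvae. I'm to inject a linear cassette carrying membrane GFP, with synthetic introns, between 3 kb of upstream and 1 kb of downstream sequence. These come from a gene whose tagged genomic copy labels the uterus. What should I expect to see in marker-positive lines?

The evidence belongs to an intact gene, whereas I'm borrowing only its surroundings. Introns can help specify a tissue, so a construct without them may lose part of the pattern. If this gene keeps its uterine elements there, I'll see a dark uterus, perhaps with green elsewhere, and might wrongly doubt the original reporter.

That is only a suspicion here. I do know that C. elegans glb-12 flanks need their native introns for somatic gonad expression, probably as a source of enhancers. Synthetic introns fail to replace them, while separate PCR fragments work.

I'll therefore prepare two mixes, one as planned and one with all this gene's introns added as short, purified products at 2–6 ng/µL each. For both, I'll score the uterus in at least ten animals across several lines, against the tagged genomic copy. Signal only with the fragments would tell me to keep including them.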